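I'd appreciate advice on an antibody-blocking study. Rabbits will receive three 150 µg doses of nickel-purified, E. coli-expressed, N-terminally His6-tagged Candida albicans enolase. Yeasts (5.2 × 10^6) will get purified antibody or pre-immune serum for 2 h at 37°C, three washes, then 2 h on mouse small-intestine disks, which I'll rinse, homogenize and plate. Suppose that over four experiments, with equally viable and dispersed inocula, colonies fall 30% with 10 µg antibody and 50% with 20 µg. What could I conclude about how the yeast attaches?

Enolase is mainly cytoplasmic, but Candida also carries it on its cell wall, so antibody has a plausible target on intact yeast. With viability and dispersion equal, and free antibody washed away, I can reasonably read fewer colonies as fewer attached cells.

I do wonder whether antibodies against the His6 tag could be blocking some histidine-rich surface protein. To halve attachment, they would need to be plentiful, recognise a native sequence well enough to survive three washes, and happen to hit a major adhesin. The tag is a tiny, usually weak epitope on a strongly immunogenic protein of about 47 kDa, so I find that combination unlikely.

Bound IgG could also obstruct neighbouring molecules, which pre-immune serum wouldn't control for because it doesn't coat the yeast comparably. That might contribute, but the major adhesins project well out from the wall, and I have no particular reason to think incidental masking explains the whole effect. It mainly limits how firmly I can claim that enolase itself contacts the tissue.

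I would conclude that surface-accessible enolase probably contributes to attachment to mouse small intestine in this assay, given the reproducible, dose-dependent inhibition. I wouldn't say it accounts for exactly half, since two doses show no plateau, and the remaining attachment could reflect incomplete blocking or other adhesins. To support direct binding to a host site, I would test whether pretreating the disks with soluble enolase also reduces attachment.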